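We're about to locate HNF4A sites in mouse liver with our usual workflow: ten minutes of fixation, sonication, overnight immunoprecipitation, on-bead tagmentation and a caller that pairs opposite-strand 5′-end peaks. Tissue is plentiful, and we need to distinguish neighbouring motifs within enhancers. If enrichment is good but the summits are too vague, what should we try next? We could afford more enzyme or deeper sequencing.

First ask whether the ends you count are still the ones that carry the position. When captured material is cut afresh and the leftovers remain, ends no longer reliably enclose the captured point. More data would only describe that blur more precisely.

Your caller expects sonication breaks flanking HNF4A, but gets Tn5 cuts, probably including those on crosslink-free pieces that the enzyme holds in place. Neighbouring sites could merge however much you sequence.

I'd try ligation next. With yeast factors, tagmentation gives poorer resolution, with longer inserts and both strands on both sides of the motif. Extra Tn5 does little for the broad shoulders, and the 9 bp read shift can't unmix strands. Liver may well behave alike, so check around strong, isolated motifs. After subtracting background, add forward ends on the left to reverse ends on the right and divide by all ends. A value near 0.5 means complete mixing. Then shear a fresh sample short, purify the de-crosslinked ChIP DNA, end-repair, A-tail and ligate adapters, which should bring that value nearer 1.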